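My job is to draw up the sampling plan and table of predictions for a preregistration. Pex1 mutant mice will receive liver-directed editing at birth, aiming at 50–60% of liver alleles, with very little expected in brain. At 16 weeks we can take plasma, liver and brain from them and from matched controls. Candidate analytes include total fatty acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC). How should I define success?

It would be easy to write "returns to normal" in every row, since one defect causes all the accumulations. But a common cause of buildup doesn't imply a common route back. When only one site is repaired, each substance's fate depends on where it comes from and how its particular form turns over.

I have dietary lipids, liver-made intermediates and fatty acids made throughout the body. I also have C26:0 listed twice, once within a hydrolyzed total and once as a minor phospholipid species. A blanket prediction would overpromise, and make sound liver correction fail our own test.

Sources alone won't give me every entry. I have to take it as an unexplained fact of this model that C26:0-LPC persists even in a liver whose total C26:0 and histology recover. Its row will read "roughly no reduction" for both liver and plasma.

Phytanic and pristanic acids should normalize in liver and plasma, as should C27 bile acid intermediates in liver. Total C26:0 should approach wild type in liver, fall only mildly in plasma and stay unchanged in brain. I'll define success by the two dietary acids, the C27 intermediates and total hepatic C26:0, and reserve liver from every mouse for those assays.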